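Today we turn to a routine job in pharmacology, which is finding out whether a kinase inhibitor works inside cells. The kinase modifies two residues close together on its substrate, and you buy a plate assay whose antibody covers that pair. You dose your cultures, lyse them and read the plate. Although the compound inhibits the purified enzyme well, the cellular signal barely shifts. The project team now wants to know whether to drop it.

Before deciding, ask what the antibody counts. If one phosphate is enough for binding, removing the other leaves the substrate detectable. The overall fold change is roughly f times the single form's fold change, plus (1 − f) times the double's, with f being the single form's starting share of signal. Imagine f is one third. Double the single form, halve the double form, and you get exactly one. Your plate would show nothing.

So let the antibody collect the molecules and let a mass spectrometer distinguish them. Grow control cells with light amino acids and treated cells with heavy ones. Mix equal protein, digest so that both sites and the epitope stay together, and fish out the peptide with that same antibody. The two forms appear about 80 daltons apart, each as a light and heavy pair. Take heavy over light for each, and correct for abundance using a separately captured unmodified peptide.

We have little evidence on how often such cancellation occurs. Look for opposing changes in your own cells before you abandon the compound.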